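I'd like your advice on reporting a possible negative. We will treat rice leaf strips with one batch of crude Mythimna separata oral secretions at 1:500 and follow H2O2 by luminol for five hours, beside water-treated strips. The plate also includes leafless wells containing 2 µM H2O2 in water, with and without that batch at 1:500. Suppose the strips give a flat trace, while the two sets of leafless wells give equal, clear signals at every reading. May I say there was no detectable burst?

Yes. A flat trace becomes ambiguous when the treatment itself lowers the light. Crude secretions from a related caterpillar, rice-fed Mythimna loreyi, do this at 1:500, and water-treated strips cannot reveal it. For that material, one would start with the fraction retained by 3.5 kDa dialysis, applied at 1:100.

Your leafless wells answer the question for your own batch. A small amount of peroxide gives the same signal with and without secretions throughout the assay. Quenching would have reduced that signal, and so would consumption of peroxide. Your preparation is therefore not masking it, and you can follow the ordinary plan.

1. Rest the strips in sterile water and measure them before treatment, so that each group has a baseline.

2. Add the crude secretions at a final 1:500, and give the control strips the same volume of water. Use the same batch for the strips and the leafless wells, since that is what lets one vouch for the other.

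3. Read the leafless pair with luminol after five minutes, and again whenever you read the strips. This documents that the signal is unaffected both early and late.

4. Measure treated and control strips at one, three and five hours. Compare them with each other and with their starting values, as you normally would.

5. Plot the leaf time course and put the peroxide-only and peroxide-plus-secretion readings next to it. Readers can then see that the assay was able to detect a small amount of H2O2 in your treatment solution.

6. State the tissue, dilution and observation period in the conclusion, because those define what you measured.

There is no need to add dialysis, which would remove small molecules from the stimulus you set out to test. If the readings come out as you describe, report that these crude secretions at 1:500 caused no detectable H2O2 burst in rice leaf strips within five hours.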